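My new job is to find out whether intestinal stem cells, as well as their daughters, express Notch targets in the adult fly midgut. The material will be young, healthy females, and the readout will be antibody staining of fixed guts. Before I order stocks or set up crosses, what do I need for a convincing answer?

Ordinarily I would reach for NRE-lacZ, but it leaves stem cells blank even though they express Notch-dependent E(spl) genes. I would be mistaking a limit of the reporter for silence.

I need E(spl)mβ-lacZ, which shows stem cells faintly and enteroblasts strongly. That costs me a simple enteroblast marker, so I will identify stem cells with anti-Delta (DSHB, 1:300) alongside anti-β-galactosidase (Cappel, 1:6,000).

What would make me believe a faint signal? It must exceed that of reporter-free guts at the same settings and appear in cells without bright neighbours. Above all, effective Notch RNAi must remove it, or I cannot credit it to Notch. I will cross to a temperature-controlled driver at 18°C and shift 3- to 5-day-old adults to 29°C for 7 days. The comparison is imperfect, because the resulting stem-like tumours change both cell state and neighbours.

I still won't know whether I am seeing continuous low activity or β-galactosidase left from earlier pulses. If the controls work, I will report Notch-dependent expression and keep it qualitative.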